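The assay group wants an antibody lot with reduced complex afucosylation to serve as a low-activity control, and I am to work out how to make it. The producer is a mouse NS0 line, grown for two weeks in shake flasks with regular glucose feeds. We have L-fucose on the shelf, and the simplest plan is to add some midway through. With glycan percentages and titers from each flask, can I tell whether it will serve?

I can if the addition works, but a flat result would leave the question open. In CHO cultures, fucose can do almost nothing as a bolus over full glucose and yet lower complex afucosylation when it takes over a substantial share of the feed. Laboratories don't all find this, and it isn't established in NS0, so I'll test both ways in our cells.

First, I'll write down S, the mass of glucose in a normal feed. Replacement flasks will get f × S of fucose and (1 − f) × S of glucose at every sugar feed, with f set to 0.666, 0.333 or 0.167. I'll begin on day 7, a start that works in 14-day CHO cultures.

Next, I'll put those flasks in one replicated run with glucose-only controls and the midway bolus. I'll track viability, osmolality and residual glucose, and try a smaller f if the glucose is used up.

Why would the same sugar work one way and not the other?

The cause is unknown. After a bolus, fucose may be too scarce relative to glucose. Alternatively, replacement may just supply more of it, sooner and more often. I can learn whether lowering glucose matters by adding flasks that get the replacement dose and schedule with their glucose uncut.

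At harvest, I'll take total afucosylated glycans minus high-mannose glycans for each flask, and only then divide by the control value. Fucose also lowers high mannose, so the total would blend two effects. I'll read titer beside each result, because high fucose costs product, and I won't assume that the largest fraction gives the largest shift.

If the bolus delivers, I'll make the lot that way. If only replacement does, I'll use the lowest fraction that gives a useful shift and enough antibody. If nothing does, I'll record fucose as inactive in our line under these conditions.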